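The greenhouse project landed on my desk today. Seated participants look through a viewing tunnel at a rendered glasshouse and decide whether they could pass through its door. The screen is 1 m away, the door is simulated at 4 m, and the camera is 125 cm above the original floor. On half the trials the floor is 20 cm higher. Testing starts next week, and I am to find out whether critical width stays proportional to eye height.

The natural first move is to divide the widths by 125 and 105 cm. But those numbers describe the camera. My participants could locate their eye level well off the vanishing point, in either direction, and raise it when the floor comes up. Then even perfect scaling would give a rising geometric ratio.

So I will append a block after the judgments, with the same chair, posture and tunnel, and the door held at 90 cm. Each person moves a thin horizontal line until it seems level with their eyes. I want six settings per floor, three descending and three ascending, in shuffled scene order, plus blank-screen settings to catch a general bias.

Subjective height H is the mean line's screen height above the current door base, multiplied by simulated distance over screen distance, which here is four. I will log the offset from the vanishing point separately, since the line can rise while H falls.

My report will give each person's width over H and over geometric height, with confidence intervals for the paired floor differences. The subjective account is not established, and if both ratios drift, I should consider cues such as the paving.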